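A cell biologist would naturally assume that a hamster line sold as lacking the surface sugar heparan sulfate still lacks it. Yet sugar-producing cells, of unknown origin, can overrun a stock within weeks. Mutant and parent then bind a test protein alike, and the sugar seems unimportant. In general, a growing culture comes to consist of whatever thrives, regardless of its label.

Exercise.

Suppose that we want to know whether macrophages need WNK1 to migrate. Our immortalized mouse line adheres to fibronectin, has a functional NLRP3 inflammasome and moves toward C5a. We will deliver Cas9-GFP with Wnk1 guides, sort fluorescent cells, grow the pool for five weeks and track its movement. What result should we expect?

Solution. The pool will probably move much like its parent, whether or not WNK1 matters. Like the hamster stock, it is a mixture given weeks to change. Cells retaining a Wnk1 allele correspond to the sugar producers. Nulls lose ions more readily, which promotes NLRP3 activation and probably kills them by pyroptosis. We could end up dismissing WNK1 after tracking cells that still contain it.

The remedies differ, however. Subcloning rescues the hamster mutant, whereas a macrophage endangered by its own inflammasome is no safer alone in a well.

Stable Wnk1 loss appears to be selected against while that pathway is intact, so begin with macrophages lacking NLRP3, ASC or caspase-1, and check that they migrate. Screen 30–40 edited clones, expecting about a fifth to be null. Verify them by sequence and immunoblot, and compare them with control clones of the same parent. To study migration with the inflammasome present, use uncloned primary macrophages from homozygous floxed Wnk1 LysM-Cre mice.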